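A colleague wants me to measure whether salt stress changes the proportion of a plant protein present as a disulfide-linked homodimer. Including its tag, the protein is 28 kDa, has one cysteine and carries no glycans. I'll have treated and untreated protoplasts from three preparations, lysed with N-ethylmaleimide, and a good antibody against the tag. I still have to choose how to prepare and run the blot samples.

I'll be inferring bonding from band position, so could different amounts of bonding give the same band? Whenever part of an effect produces the whole response, the rest goes unrecorded. Very cysteine-rich proteins can look completely oligomeric in every sample until they are partly reduced, probably because the gel treats singly and multiply tethered subunits alike.

For that to happen, a subunit must be able to form several disulfides. Mine has one cysteine. Each dimer contains exactly one bond, and losing it gives two monomers, so no reserve of crosslinks can hide inside the band.

The standard pairing will do. I'll split each lysate into non-reducing and ordinary reducing sample buffer, confirm that the band near 56 kDa disappears on reduction, and compare dimer/(monomer + dimer) between treatments in the non-reduced lanes.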